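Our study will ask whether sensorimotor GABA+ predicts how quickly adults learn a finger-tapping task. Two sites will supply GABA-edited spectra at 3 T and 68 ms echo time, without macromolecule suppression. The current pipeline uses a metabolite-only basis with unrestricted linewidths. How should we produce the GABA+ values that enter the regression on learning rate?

The regression depends on participants being placed in the right order, so the spectral model will be settled before learning scores are examined. The smallest residual cannot settle it. In some software, a basis like ours lets GABA widen over the adjacent 3.2 ppm feature, giving a tidy fit whose estimates can track grey matter, a proxy for accuracy, more poorly.

1. We will extend the basis with a two-proton macromolecule Gaussian at 3.0 ppm, 14 Hz in full width at half maximum. Its sum with GABA will be the predictor.
2. Since widening can survive this change, we will draw the components, baseline and residual over each scanner's average spectrum from 2.8 to 3.4 ppm.
3. Where the peak takes in 3.2 ppm, we will rerun about 20 spectra with linewidth capped. Where the baseline intrudes on the peak, we will try stiffening it.

Simple rescaling will leave within-scanner associations with learning intact. If participants are reordered or the sites move unequally, we will refit all spectra with a model free of both faults and report the regression both ways.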